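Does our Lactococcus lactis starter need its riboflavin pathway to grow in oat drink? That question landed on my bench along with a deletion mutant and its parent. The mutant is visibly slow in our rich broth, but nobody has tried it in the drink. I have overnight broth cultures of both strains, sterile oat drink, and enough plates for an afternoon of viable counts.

Most people would wash those cultures and compare them for a few hours. However, flavins stay inside washed cells and work repeatedly, so even a mutant that struggles in broth might divide normally all afternoon on its reserves.

Instead, I will preculture both strains in defined medium, using either ample riboflavin or a level that caps yield while keeping cells viable. I will follow each in oat drink for many generations, with and without riboflavin. If only the depleted mutant stalls and supplementation restores growth, synthesis is probably needed there.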